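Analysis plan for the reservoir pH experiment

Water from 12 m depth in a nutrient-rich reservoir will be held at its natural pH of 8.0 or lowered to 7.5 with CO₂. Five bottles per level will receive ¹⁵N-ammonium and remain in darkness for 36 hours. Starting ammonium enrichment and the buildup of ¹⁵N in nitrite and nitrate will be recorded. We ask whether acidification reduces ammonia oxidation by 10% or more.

Rates based on starting enrichment will be designated apparent, since they approximate the true rate multiplied by the ratio of mean to starting enrichment. Faster ammonium regeneration at pH 7.5 could lower that ratio enough to imitate our target effect. Neither replicate agreement nor linearity will count as evidence against this.

**Incubations.** At both pH levels, bottles containing ¹⁵NH₄⁺ and unlabeled nitrite will be paired with bottles containing ¹⁵NO₂⁻ and unlabeled ammonium, all added at 1 µM. Concentrations and ¹⁵N fractions of nitrite, nitrate and, where feasible, ammonium will be determined at 0, 12, 24 and 36 hours. Sulfamic acid treatment will precede nitrate analysis.

**Estimates.** Ammonium-label rates will use time-averaged enrichment where available. Nitrite-label rates will use f, the interval mean of nitrite's ¹⁵N fraction:

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt).

This assumes no other nitrite pathways, so we will verify that label leaving nitrite is recovered as nitrate. First-order constants will also be compared if ammonium is subsaturating or unequal.

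**Decision.** We will conclude inhibition only if the corrected or nitrite-label rates show it. A discrepancy between methods that changes with pH will indicate treatment-dependent bias.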